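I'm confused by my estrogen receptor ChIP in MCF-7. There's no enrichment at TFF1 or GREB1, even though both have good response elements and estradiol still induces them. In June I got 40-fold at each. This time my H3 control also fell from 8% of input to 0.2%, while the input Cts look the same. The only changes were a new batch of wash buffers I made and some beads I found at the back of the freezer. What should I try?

Replace the beads first. Freezing can ruin both magnetic and agarose beads, and losing H3 with unchanged input points to failed capture or washing. Use fresh protein A/G beads suited to your antibodies, and store them at 4°C.

The wash buffers are the other suspect, as excess SDS or salt can strip the complexes. Remake them, checking for the usual 0.1% SDS, 150 mM NaCl (500 mM for high salt), 250 mM LiCl and pH near 8.

To tell which failed, run H3 on leftover chromatin with freezer and fresh beads, each in suspect and remade buffers. Once H3 is back near 8%, repeat ER. If all four fail, try fresh antibody and elution buffer, then new chromatin.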